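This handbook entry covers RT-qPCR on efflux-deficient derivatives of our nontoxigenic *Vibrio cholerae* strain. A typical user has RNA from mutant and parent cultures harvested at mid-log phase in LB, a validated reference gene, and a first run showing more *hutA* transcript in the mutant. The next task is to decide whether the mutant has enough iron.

1. Amplify *irgA*, *tonB1* and *vibF* from the same cDNA. Iron shortage should raise these Fur targets together, whereas efflux loss in LB raises *hutA* alone through CpxR. Measuring RNA shares this ambiguity with promoter fusions.
2. Repeat with *cpxR* deleted from both strains, because this tests which regulator is responsible. Include *cpxP* to track Cpx activity.
3. Calculate ΔCt as target minus reference, and ΔΔCt as mutant minus matching parent. With efficiencies near 100%, fold change is 2^(−ΔΔCt). Matching the backgrounds isolates the effect of efflux loss.
4. Treat control cultures, including the *cpxR* deletions, with about 130 µM dipyridyl for an hour, with and without equimolar iron. Flat targets are informative only if they can respond, and chelation can itself activate Cpx.
5. Do not decide by iron rescue. Iron shuts down Cpx, as does deleting *vibF*, so both explanations predict less transcript.
6. Report Fur derepression if several targets stay high without CpxR. If only *hutA* rises and the rise requires CpxR, report no evidence of iron limitation in LB. Other media need their own tests.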